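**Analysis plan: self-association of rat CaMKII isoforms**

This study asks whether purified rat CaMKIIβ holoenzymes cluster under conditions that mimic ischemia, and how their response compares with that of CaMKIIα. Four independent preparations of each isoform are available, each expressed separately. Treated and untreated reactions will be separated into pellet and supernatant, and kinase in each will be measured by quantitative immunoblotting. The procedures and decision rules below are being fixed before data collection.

**Primary endpoint.** We will judge β clustering by the induced increase in pelleting at 100,000 × g. The conventional 16,000 × g is adequate for α but leaves β clusters largely uncollected, risking a false negative. We accept additional sedimentation of free holoenzymes because untreated reactions quantify it. No adjustment can compensate for uncollected clusters.

**Sample processing.** Stocks will be freed of existing aggregates at 100,000 × g for 45 min at 4 °C. Treated reactions will contain a single isoform at 0.5 µM, 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2 in low-salt buffer (pH 6.4), and will stand for 5 min at room temperature. Untreated reactions (pH 7.4, with EGTA) will exclude calcium, calmodulin and ADP. Equal volumes will be sedimented for 30 min at 4 °C at 100,000 × g, with a secondary set at 16,000 × g.

**Calculation.** Pellet (P) and supernatant (S) signals will be adjusted for the proportion loaded and expressed as P/(P + S). We will report treated and untreated fractions and their ratio for every isoform and force, with confidence intervals based on pairing within preparations.

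**Quality criteria.** The α reactions must respond to treatment, although their success at low speed will not validate a negative β result. Untreated samples must remain soluble enough to expose an increase. Predominantly pelleted controls will trigger stock inspection and a repeat with a shorter spin.

**Interpretation.** Increases at both forces will be attributed to large clusters. An increase restricted to 100,000 × g will count as clustering, probably into smaller or less dense assemblies. We anticipate a lower response for β than for α even at that force.

**Limitations.** Evidence for the chosen force is limited, and intermediate forces would need testing to locate an optimum. Statements about cluster size or density will be labeled as inferences.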